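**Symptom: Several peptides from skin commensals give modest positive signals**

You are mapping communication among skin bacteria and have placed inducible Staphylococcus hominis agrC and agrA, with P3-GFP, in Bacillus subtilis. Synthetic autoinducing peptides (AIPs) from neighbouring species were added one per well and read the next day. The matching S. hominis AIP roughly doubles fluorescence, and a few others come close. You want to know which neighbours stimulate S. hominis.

The receptor is working in B. subtilis, while your conclusion concerns S. hominis. In this host, a peptide that inhibits natively can activate when supplied alone. S. aureus AIP-III, for example, inhibits AgrC-I in its own species but gives roughly 70% of the cognate response in B. subtilis. Your positives could therefore be inhibitors. Evidence covers few receptors, so check yours as follows.

1. **Measure the usable range.** Obtain F, blank-corrected fluorescence per OD600, for uninduced cells, induced cells with vehicle, and induced cells with saturating cognate AIP. A large jump on induction alone suggests basal AgrA activity, which can leave only a twofold window. Check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
2. **Add known inhibitors alone.** Include noncognate natural AIPs with established effects, where available. Any rise shows how convincingly an inhibitor can pass for an activator.
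3. **Score each peptide alone.** Use (F_sample − F_vehicle)/(F_cognate − F_vehicle). Keep negative scores, which may reflect inverse agonism, and treat positive scores as provisional.
4. **Compete every peptide against cognate AIP.** It matters most to include the apparent stimulators. Pilot 1 µM candidate against 200 nM cognate AIP and adjust for your receptor. A peptide that raises fluorescence alone but lowers the cognate response is a partial agonist here and may inhibit natively.
5. **Rank with dilution series.** Peptides of quite different strength can look alike at one high dose.
6. **Confirm important effects in an S. hominis reporter.** Moving the entire operon into B. subtilis will not settle the matter, because such strains can also miss native inhibition.

Mark a neighbour as stimulatory on your map only after that last check.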